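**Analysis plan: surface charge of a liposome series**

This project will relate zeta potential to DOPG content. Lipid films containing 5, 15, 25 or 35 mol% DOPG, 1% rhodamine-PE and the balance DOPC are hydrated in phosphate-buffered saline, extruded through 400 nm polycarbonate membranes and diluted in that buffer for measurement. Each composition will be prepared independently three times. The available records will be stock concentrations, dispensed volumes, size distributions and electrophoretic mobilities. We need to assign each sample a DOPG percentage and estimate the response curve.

The natural first choice is to assign each sample the percentage that was dispensed, and that is appropriate here. Starting ratios become misleading when vesicles are fused inside fluorinated-oil droplets and released. That process retains DOPC and rhodamine-PE about a third as well as DOPG, so the recipe must be adjusted using measured retentions. Our samples go directly from hydration and extrusion to measurement, and those steps cause no detectable shift in this mixture. We will therefore apply no retention correction.

The analysis will proceed as follows.

1. We will calculate the moles of each lipid from its stock concentration and dispensed volume. DOPG content will be 100 times the moles of DOPG divided by total moles of lipid, including the dye.
2. We will inspect size distributions before examining charge. Preparations showing aggregation or signs of a torn extrusion membrane will be remade, and the reason will be recorded.
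3. We will convert mobility to zeta potential with the Smoluchowski approximation, which suits vesicles of this size in saline. Buffer, temperature, lipid concentration and instrument settings will be held constant.
4. We will average repeat readings within each preparation. The independent preparation will be the unit of analysis, and each composition will be summarized by its mean and standard deviation.
5. We will plot every preparation against its DOPG percentage, fit a straight line and inspect the residuals. Zeta potential should become more negative as DOPG rises, but it may level off. If the residuals show curvature, we will add a quadratic term and report both fits.
6. We will present the curve with 95% confidence intervals and restrict predictions to 5–35% DOPG in this buffer.

An unexpected point will prompt a check of the stocks, pipetting record and measurement cell. The report will describe the compositions as nominal values calculated from the lipid stocks.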